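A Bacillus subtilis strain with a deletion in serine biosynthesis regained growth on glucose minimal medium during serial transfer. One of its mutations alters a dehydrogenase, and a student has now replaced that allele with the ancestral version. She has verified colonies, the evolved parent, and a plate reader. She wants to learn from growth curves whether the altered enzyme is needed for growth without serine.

Most people would preculture in glucose plus serine, yet that can enrich fresh mutants able to make serine from glucose. If they form fraction f of inoculum X₀ and grow at rate r, they reach detectable density X at

t = ln[X/(fX₀)]/r.

Thousandfold enrichment thus brings misleading growth ten doublings earlier, however thoroughly she washes.

To keep f small, she should retain serine and replace glucose with another substrate feeding glycolysis, perhaps glycerol. That might also reward the bypass, so she should compare candidates using independent precultures, choosing whichever supports both strains, preserves parental behavior, and gives the least escape over five days or more.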